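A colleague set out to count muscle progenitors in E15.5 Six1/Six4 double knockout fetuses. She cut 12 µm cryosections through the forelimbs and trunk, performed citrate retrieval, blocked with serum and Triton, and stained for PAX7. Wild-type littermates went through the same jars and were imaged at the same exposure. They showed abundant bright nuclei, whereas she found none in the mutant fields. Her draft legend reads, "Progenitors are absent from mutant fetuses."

The legend goes beyond the evidence. SIX proteins act upstream of Pax7, so remaining progenitors may be too faint for this protocol. Shared jars and exposures cannot exclude that, because the littermates test sensitivity only at normal protein levels.

The priority is to establish detection in the mutant itself. She should locate residual back muscle with myosin staining. The forelimbs are useless for this test because this genotype lacks limb muscle.

Before blocking, she should immerse sections in acetone at −20°C for 10 minutes and let them air-dry for another 10. This can expose weak PAX7 that citrate and Triton miss. The benefit is supported only qualitatively, so adjacent sections should receive citrate alone, acetone alone or both, each with a no-primary control. The treatment giving the clearest specific nuclear signal in mutants should then be used for both genotypes.

She should report cells per muscle area separately from brightness, and examine MYOD and myogenin in case cells have differentiated. Meanwhile, the legend should read, "No PAX7-positive cells were detected under these conditions."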